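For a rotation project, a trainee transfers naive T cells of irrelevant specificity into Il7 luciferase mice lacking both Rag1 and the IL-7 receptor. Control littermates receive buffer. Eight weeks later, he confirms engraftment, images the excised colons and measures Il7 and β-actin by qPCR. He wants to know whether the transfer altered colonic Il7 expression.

**Question 1. When can imaging mislead in a transfer experiment?**

It misleads when producer number changes. In receptor-competent lymphopenic hosts, T cells consume IL-7, reverse epithelial hyperplasia and apparently release Il7 from feedback repression. Light can then fall while Il7/β-actin rises, because normalization largely cancels the epithelial loss. That outcome varies between laboratories and should be checked in any colony where it matters.

**Question 2. Does that mechanism operate here?**

It does not, because these hosts lack the IL-7 receptor. They have neither IL-7-driven hyperplasia to reverse nor receptor-dependent repression to relieve. Both assays can be read as ordinary measures of expression.

**Question 3. How should he proceed?**

He should compare background-subtracted log flux between groups. For qPCR, he should subtract β-actin Ct from Il7 Ct for each mouse, take the recipient mean minus the control mean as ΔΔCt, and report 2^(−ΔΔCt). Both comparisons need confidence intervals, but neither needs adjustment for producer number. He should expect little change in either.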